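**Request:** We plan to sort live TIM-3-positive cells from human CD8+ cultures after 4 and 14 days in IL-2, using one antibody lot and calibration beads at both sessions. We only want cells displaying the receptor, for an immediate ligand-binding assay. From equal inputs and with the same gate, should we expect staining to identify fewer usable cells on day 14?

**Reply:** Instrument drift is the usual concern across ten days, but your beads cover that.

Your label is applied externally, and such reagents can overlook buried targets. DNA in thick fixed sections, for example, resists a restriction enzyme, possibly through poor penetration. Likewise, late CD8+ effectors keep much of their TIM-3 beyond an antibody's reach, so surface signal can fall as total protein rises.

That misleads only when the buried material belongs in the answer. You want cells displaying the receptor, and an internal store doesn't qualify a cell, however large it is. Expect dimmer staining and probably a smaller yield on day 14. Stain intact cells with saturating antibody for 30 minutes on ice, exclude dead cells, and sort as usual.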